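The signalling enzyme Akt holds only a tiny share of a cell's TSC protein complexes. Collect all those complexes, and their composition seems unaffected by insulin. Collect just the ones attached to Akt, and a marked change appears. The unaffected majority drowns it out, as can happen whenever distinct populations contribute to one reading.

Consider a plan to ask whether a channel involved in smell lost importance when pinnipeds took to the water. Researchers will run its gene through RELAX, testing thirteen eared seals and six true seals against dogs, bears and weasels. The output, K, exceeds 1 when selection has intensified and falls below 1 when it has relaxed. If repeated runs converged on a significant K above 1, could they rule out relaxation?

Once again, distinguishable populations feed a single reading, and the more influential can obscure the other. The full set of seals corresponds to the bulk collection of complexes, and a relaxed family to the altered pool. Ruling out relaxation could erase that family's history. Agreement between runs would only show that the program keeps finding the same compromise.

There are two differences. RELAX can do worse than show no change, since one family can drive significant intensification while the other is significantly relaxed. And whereas the biochemist knows which pool to collect, these researchers don't know which family might differ.

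They must therefore test both before ruling anything out. Each family, internal branches included, should face the same explicitly chosen reference, with the other family left unlabelled and a correction for multiple tests. Splitting should stop before groups dwindle to a few short branches, where power is poor. If the two K estimates point in opposite directions, each family needs its own conclusion.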